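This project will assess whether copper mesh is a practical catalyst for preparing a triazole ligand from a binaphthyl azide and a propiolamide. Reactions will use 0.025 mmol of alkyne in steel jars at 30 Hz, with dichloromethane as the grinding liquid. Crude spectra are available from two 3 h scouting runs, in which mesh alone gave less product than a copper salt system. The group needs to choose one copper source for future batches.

The primary measure of mesh performance will be the yield after 8 h with 1.0 equivalent of sodium ascorbate. The scouting run will not decide the matter, because omitting the reductant and stopping early can together understate a hindered pair's yield severalfold, even with metallic copper.

Once the azide has passed thermal and impact checks and is free of sodium azide, we will compare mesh with ascorbate, mesh alone and the salt system. Each will receive 1.5 equivalents of azide, and mesh will be loaded at eight times the alkyne's mass.

Duplicate jars will be analyzed at 3, 6 and 8 h, with later points if conversion is still rising. NMR yield will equal the product-to-standard ratio of per-proton integrals, multiplied by moles of internal standard and divided by initial moles of alkyne. Etching will be recorded as qualitative support for activation.

Copper sources will be compared only at equal times. Because precedent for the ascorbate effect is sparse, we will claim a benefit only if it clearly exceeds the spread between duplicates.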